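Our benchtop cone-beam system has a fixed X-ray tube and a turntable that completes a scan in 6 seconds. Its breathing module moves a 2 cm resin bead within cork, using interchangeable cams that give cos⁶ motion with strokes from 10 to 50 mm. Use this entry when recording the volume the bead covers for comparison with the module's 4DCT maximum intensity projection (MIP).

1. Halve the stroke, because these limits use amplitude.
2. Up to 10 mm amplitude, expect the MIP volume, since the path remains visible.
3. From 15 mm, expect 1.2 × πd³/6, about 5 cc and at most roughly 40% of the MIP. Sparse views away from exhale make the contour collapse, so never log it as the full path.
4. Measure amplitudes in between, because the drop is too sudden to interpolate.
5. Check each cam against its MIP once, because these cutoffs are not established for turntable systems.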